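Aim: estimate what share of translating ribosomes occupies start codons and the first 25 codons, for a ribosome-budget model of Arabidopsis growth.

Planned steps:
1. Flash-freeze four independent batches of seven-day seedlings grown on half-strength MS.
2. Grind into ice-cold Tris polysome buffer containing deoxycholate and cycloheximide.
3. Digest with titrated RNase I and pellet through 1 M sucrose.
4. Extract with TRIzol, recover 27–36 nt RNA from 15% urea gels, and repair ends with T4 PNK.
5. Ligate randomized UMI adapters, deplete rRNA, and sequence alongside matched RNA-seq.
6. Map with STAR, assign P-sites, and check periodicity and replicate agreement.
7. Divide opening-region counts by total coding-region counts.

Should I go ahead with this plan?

Since the result is a ratio of positions along transcripts, I am looking for anything that treats the opening codons differently from the rest. Flash-freezing should stop initiation and elongation together, and the seedlings never meet cycloheximide while alive, so the familiar pretreatment artifact does not apply. Deoxycholate releases membrane-bound ribosomes, which helps keep the denominator complete. RNase I can damage ribosomes and ligases prefer certain ends, but titration and randomized adapters address those risks reasonably well.

Cycloheximide still bothers me once the powder thaws. It holds elongating ribosomes in place without stopping scanning or subunit joining. Small subunits already on leaders could therefore become new 80S ribosomes trapped at start codons, while the rest of the coding region gains nothing. Cold, dilution and detergent should limit this, but digestion is often done at room temperature, and the extract retains factors and some nucleotides. Such footprints would be in frame and reproducible, so the quality checks would pass them.

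The gel cut also selects more than length. Ribosomes with an empty A site can leave footprints of roughly 21 nucleotides, and thorough digestion can trim ordinary plant footprints below 27. Cycloheximide favors the longer form, but I cannot assume it does so equally at start codons and downstream, though results on how common short footprints are and where they fall differ between labs. Any uneven loss would go straight into the budget.

I would go ahead after a pilot with two changes. First, split one frozen powder between the present buffer and buffer also containing an initiation block, such as excess GMP-PNP, and adopt the block if the opening-region share falls. Second, recover roughly 18–36 nucleotides and check whether including short footprints moves the ratio. I am fairly sure the current checks would miss both biases, though much less sure that either will be large.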